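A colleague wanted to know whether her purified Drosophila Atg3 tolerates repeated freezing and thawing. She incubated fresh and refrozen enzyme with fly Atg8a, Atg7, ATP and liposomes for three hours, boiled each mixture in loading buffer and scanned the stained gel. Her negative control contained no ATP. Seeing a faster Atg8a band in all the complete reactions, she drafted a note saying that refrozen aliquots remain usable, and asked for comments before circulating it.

**Review:** The gel does not yet support the note, because completely inactive Atg3 might give the same picture. Atg7 needs only ATP to AMPylate its substrate. In the case of LC3B, that soluble intermediate can be indistinguishable from lipidated protein on a gel. Whether fly Atg8a behaves this way needs testing, and her negative control cannot show it, since it prevents both modifications.

The most valuable changes are to add a tube with no Atg3 at all and to isolate the liposomes before boiling anything.

She should start from stocks clarified by centrifugation, keep the ATP control and also add one without liposomes. After incubation, every tube should be spun at about 180,000 × g for half an hour, with no detergent present. She should then remove each supernatant quickly and thoroughly, bring it and its pellet to matching volumes in loading buffer, and run the same volume of each side by side. Coomassie signals should be background-subtracted and within the linear range.

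The percentage lipidated is **100 × P(fast) / [P(fast) + P(slow) + S(fast) + S(slow)]**, where P and S are the Atg8a bands in pellet and supernatant.

Refrozen enzyme is active only if P(fast) rises above the background in pellets lacking Atg3 or liposomes, and that signal should also depend on ATP. Comparing its percentage with that of fresh enzyme then shows whether it gives the same yield. If S(fast) appears without Atg3 yet vanishes without ATP or Atg7, she is seeing the intermediate, and its portion of all Atg8a estimates her earlier overcount.

Simply subtracting an unfractionated no-Atg3 lane would be unsafe, as working enzyme may drain the intermediate while damaged enzyme lets it remain. Finally, a fluorescent lipid should confirm that the liposomes reach the pellet. If many do not, she will underestimate the yield and should use a longer spin or flotation.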